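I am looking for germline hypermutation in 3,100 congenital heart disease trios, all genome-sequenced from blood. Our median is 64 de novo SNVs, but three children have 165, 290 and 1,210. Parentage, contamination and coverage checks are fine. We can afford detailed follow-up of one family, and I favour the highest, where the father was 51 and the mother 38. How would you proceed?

Plot all three children's calls by chromosome position before spending anything. Your highest is the likeliest to be false, though no count is decisive. If a deletion-bearing clone fills a parent's blood, variants inherited on the deleted haplotype look de novo and pile up in one region, often with acceptable coverage.

Wherever you see a pile-up, compare each parent's ratio of heterozygous to homozygous calls with the cohort's. A parent with depleted heterozygosity and a trickle of alternate reads, counting rejected sites too, is the likely source. Confirm in that parent's non-blood tissue if necessary. Retesting the child would be positive either way. Mask the region, and if the remaining count suits the parental ages, drop that candidate.

Next, excluding artifactual and poor-quality trios, fit an identity-link negative binomial regression on both parents' ages. Test studentized residuals at P < 0.05/N against t with N − 3 degrees of freedom, for N trios.

Spend your budget on a genome-wide excess whose phasing shows a significant surplus from one parent, judged against the normal 77% paternal share.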